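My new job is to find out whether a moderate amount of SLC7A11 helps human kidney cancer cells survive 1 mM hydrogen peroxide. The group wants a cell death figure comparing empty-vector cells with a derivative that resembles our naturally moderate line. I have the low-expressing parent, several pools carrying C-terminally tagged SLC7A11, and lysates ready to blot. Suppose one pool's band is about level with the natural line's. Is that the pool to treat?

A rushed figure could put the label "moderate" on cells that import too little cystine. Low-expressing human cancer cells given tagged SLC7A11 can need more protein than a naturally moderate line for comparable uptake. My habit of reading activity from bands comes from unmodified lines, where the two broadly agree.

I can't just grab the strongest pool, either. At 1 mM peroxide, overexpression giving around fivefold parental uptake protects cells, while around ninefold sharply increases death. My choice of pool could reverse the answer.

So uptake comes first. I'll measure [14C]cystine uptake per microgram of protein in the parent, the natural line and every pool together, with erastin wells to confirm specificity. These cells must be unstressed, because peroxide itself raises uptake. At least one pool needs a band stronger than the natural line's, and I'll make one if necessary.

Then I'll express everything relative to the parent and print those values on the figure. The pool that imports like the natural line gets the peroxide, however dark its band.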